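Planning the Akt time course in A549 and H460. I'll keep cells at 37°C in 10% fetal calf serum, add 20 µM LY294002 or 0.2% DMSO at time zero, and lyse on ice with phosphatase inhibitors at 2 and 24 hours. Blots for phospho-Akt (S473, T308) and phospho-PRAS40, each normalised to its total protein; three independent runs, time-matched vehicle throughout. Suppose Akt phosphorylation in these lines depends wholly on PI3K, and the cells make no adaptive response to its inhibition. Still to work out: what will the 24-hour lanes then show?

If Akt phosphorylation depends wholly on PI3K and nothing adapts, the 24-hour signal should depend on how much inhibition remains. So my first question is whether the late sample still sees as much drug as the early one. Wortmannin would worry me, because it is reactive and decays quickly in medium, but LY294002 is a chemically stable, reversible inhibitor. Serum binding reduces its free concentration from the outset, so that affects both time points alike. Cells could metabolise some, but their volume is tiny compared with the medium. With half-maximal inhibition at roughly a few micromolar in cells, most of the 20 µM would have to disappear to restore near-control phosphorylation. I don't expect that within a day.

Next I ask whether the vehicle is a fair comparison. By 24 hours the DMSO wells will be denser and will have used more of their medium, while treated cells will have slowed. That mismatch doesn't cancel exactly, and a falling vehicle signal could make the treated fraction look a little higher. Normalising to total protein handles the difference in cell number, though, and the vehicle signal would have to collapse to mimic real recovery. That is unlikely in 10% serum, and I would see it in the vehicle lanes.

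Reversibility also matters at harvest, since a warm, drug-free wash could let phosphorylation return within minutes. Prompt lysis on ice leaves little opportunity for that.

I therefore expect the 24-hour treated lanes in both A549 and H460 to look much like the 2-hour ones, with S473 and T308 phosphorylation strongly reduced against time-matched vehicle and the total proteins broadly preserved. Phospho-PRAS40 should also stay down, though perhaps less completely. Faint residual bands would fit incomplete inhibition, but I expect no substantial rebound, and I can run the time course as planned.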